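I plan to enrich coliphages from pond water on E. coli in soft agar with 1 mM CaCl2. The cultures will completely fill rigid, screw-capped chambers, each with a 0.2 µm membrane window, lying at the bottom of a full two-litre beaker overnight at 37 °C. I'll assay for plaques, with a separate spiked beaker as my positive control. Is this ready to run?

Small cultures that meet their sample through a membrane raise the question of whether they stay full. In loosely lidded filter plates they don't, and soft agar can then yield no phage, which is why those plates need adhesive PCR film. The loss probably comes from evaporation, which requires contact with air, or drainage, which requires a lower liquid level outside.

Your chambers offer neither condition. They are full, capped and entirely underwater, so there is no surface to dry and no lower pool to drain into. Run the enrichment as written, and read it against your positive control as usual.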